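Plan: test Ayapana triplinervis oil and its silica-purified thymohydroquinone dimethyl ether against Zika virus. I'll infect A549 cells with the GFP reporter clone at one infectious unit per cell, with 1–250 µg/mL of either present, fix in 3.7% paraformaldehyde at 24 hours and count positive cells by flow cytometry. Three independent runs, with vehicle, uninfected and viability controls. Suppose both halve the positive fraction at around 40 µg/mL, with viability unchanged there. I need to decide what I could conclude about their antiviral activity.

GFP is made from the viral genome and accumulates as that genome replicates, so the positive fraction measures how many cells establish infection. Halving it against vehicle with viability unchanged argues against simple toxicity.

Could the effect belong only to the reporter? The material would have to suppress fluorescence itself or act on something peculiar to the tagged virus. This small aromatic ether absorbs in the ultraviolet, well away from GFP excitation at 488 nm, and the cells are read individually after the medium is removed, so quenching is implausible. The clone also uses the ordinary envelope and replication proteins. A tag can slow growth and shift the exact potency, but treated and vehicle wells share that handicap, and it is unlikely to create inhibition from nothing. Unmodified virus should be inhibited too.

Similar potency by mass fits the ether accounting for most of the oil's activity, provided it makes up most of the oil. At about 194 g/mol, 40 µg/mL is roughly 0.2 mM, which is modest potency. Because treatment is present throughout, the experiment does not identify the step affected.

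I could conclude that both the oil and purified thymohydroquinone dimethyl ether inhibit Zika virus infection of A549 cells, with an IC50 of about 40 µg/mL in this assay and no detectable loss of viability at that concentration. The ether is an active constituent of the oil.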